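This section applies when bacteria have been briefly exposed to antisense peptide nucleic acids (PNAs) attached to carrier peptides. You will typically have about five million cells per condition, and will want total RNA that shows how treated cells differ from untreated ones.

1. Validate extraction on cells given each intact conjugate, both targeting and scrambled, alongside untreated and free peptide controls. Free Tat and other carriers can look normal when Tat-PNA samples do not.
2. Hold in RNAprotect Bacteria for 10 minutes to stabilize RNA, then spin (21,000 × g, 20 minutes, 4°C).
3. Lyse in TE, pH 8.0, with 0.5 mg/mL lysozyme for five minutes at room temperature, vortexing three times. This choice matters most, because hot formamide after Tat-PNA treatment can produce a 23S and 16S size shift that survives column purification.
4. Mix in 3.5 volumes of RLT, bring to 60% ethanol, and use miRNeasy columns. Standard 35% ethanol cleanup under-recovers short RNAs.
5. Check band alignment with 60–100 ng per lane on 6% polyacrylamide containing 7 M urea, stained with SYBR Gold. Always do this, since the guidance rests on dilute cultures of one Salmonella strain.
6. If bands differ, divide one treated culture between lysis methods, with matching columns. Displacement that also affects the scrambled control and depends on lysis indicates an artifact.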